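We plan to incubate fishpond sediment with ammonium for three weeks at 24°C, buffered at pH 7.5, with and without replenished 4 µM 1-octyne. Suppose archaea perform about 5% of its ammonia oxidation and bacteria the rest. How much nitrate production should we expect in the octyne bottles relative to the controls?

**Best answer:** Many would worry about acidification stalling the controls, but your buffer addresses that.

Predicting 5% assumes that the dominant contributor can be shut down completely, and even a modest remnant of something large can swamp something small. Geneticists meet a related problem when a powerful DNA-moving enzyme kills off cultures despite being repressed, probably through leaky expression.

If your bacteria kept a quarter of their activity, the initial ratio would be 0.05 + 0.25 × 0.95, or about 29%, nearly six times the archaeal share. Replenished octyne can allow that much escape in stream sediment. For a pond, I suspect a reading above 5% but cannot give a figure.

Add acetylene and no-ammonium treatments, and quantify bacterial and archaeal amoA at setup and harvest. Rising bacterial counts and nitrate under octyne point to partial inhibition. If you see both, estimate this sediment's remaining bacterial activity by fitting all treatments together before calling any portion archaeal.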